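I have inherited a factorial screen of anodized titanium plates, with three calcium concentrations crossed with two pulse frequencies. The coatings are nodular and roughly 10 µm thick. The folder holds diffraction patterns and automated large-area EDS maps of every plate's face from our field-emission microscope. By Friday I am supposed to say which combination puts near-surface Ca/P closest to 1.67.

More map pixels won't remove a bias. Viewed face-on, coatings this rough can read up to about 0.5 above their sectioned Ca/P, and unequally, so I could pick the wrong combination. I need polished cross-sections of all six, with at least three line scans each at 12 kV. For every scan, I'll divide mean calcium by mean phosphorus, in atomic percent, over the outermost 2 µm, skipping resin, voids and the titania-rich layer. This seems to track diffraction better, but support is slim, so I'll compare my ranking with the patterns.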